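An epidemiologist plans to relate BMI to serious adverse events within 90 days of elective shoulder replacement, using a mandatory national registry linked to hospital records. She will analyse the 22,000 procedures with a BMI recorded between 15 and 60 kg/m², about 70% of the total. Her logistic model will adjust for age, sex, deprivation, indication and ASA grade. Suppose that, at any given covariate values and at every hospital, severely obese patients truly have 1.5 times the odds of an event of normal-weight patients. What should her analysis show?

Her analysis should show an adjusted odds ratio close to 1.5 for severe obesity against normal weight, within sampling error.

Losing 30% of procedures could leave a sample that is younger, fitter or less deprived than the whole registry. However, the model compares patients at the same age, deprivation and ASA grade, and the true odds ratio is 1.5 at every covariate value and every hospital. Changing the mix of patients therefore leaves the same ratio to be estimated. Even if BMI were recorded less often in everyone who went on to have an event, that would shift the intercept and leave the odds ratio intact.

Appreciable bias would require recording to depend jointly on BMI and outcome, for example if obese patients who later had complications were selectively omitted. Nothing here suggests that, and BMI is measured before surgery, while events come from separate hospital records.

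The exclusions will widen her confidence interval somewhat and may alter the overall event rate, but the estimate should remain about 1.5.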